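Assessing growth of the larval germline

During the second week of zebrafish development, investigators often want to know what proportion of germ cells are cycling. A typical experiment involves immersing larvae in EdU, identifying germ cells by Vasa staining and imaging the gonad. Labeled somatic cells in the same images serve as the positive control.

Measure the germ cells with phospho-histone H3 staining, which requires no analog uptake. EdU can leave them entirely unlabeled while they multiply, even when most adjacent somatic cells label, so that control gives false reassurance.

Amplify the histone signal with tyramide and accept Vasa-positive cells stained throughout the nucleus. Scored this way, positives are plentiful. Report 100 × positive germ cells / total germ cells as a relative index between matched stages.

Experience with EdU differs among laboratories, so check yours against germ cell counts at successive ages.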